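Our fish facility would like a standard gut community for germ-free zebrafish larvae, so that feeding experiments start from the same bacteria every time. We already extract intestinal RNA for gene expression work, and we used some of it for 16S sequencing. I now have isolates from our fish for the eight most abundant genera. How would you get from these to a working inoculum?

I would first survey 16S in DNA from replicate intestinal pools. Your RNA table gives extra weight to ribosome-rich cells, so it may inflate or change the apparent leader. Even the right strains can harm a host in the wrong ratios.

Choose members from the DNA results, rescale their mean abundances to total 100%, and combine suspensions of equal viable density in those percentages.

Support comes from limited insect work, and labs' results disagree. Check it in your fish by comparing survival and growth with germ-free and natural-community groups in replicate flasks.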